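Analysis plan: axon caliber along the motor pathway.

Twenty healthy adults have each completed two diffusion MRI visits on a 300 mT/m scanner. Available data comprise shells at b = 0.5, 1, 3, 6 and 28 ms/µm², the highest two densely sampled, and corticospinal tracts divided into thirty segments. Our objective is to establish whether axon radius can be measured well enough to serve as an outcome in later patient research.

The primary criterion will be agreement between spherical-mean (SM) and spherical-variance (SV) radii. One axonal compartment predicts equality, whereas retest reliability cannot expose a stable bias.

**Estimation.** Order-six Rician harmonic fits will provide SM and SV as the zeroth- and second-order norms relative to b = 0. Features will be averaged within segments, targeting SNR ≥ 100 and excluding crossings. Shells at b ≤ 6 will determine parallel diffusivity D∥. Radii will follow from r⁴ = ln(y₆/y₂₈)/(κ₂₈ − κ₆), where y is √b·SM or b^(3/2)·SV/(2bD∥ − 3), κ = 7γ²G²δ/(48D₀), and D₀ = 2.5 µm²/ms.

**Decision.** Passing requires no systematic paired offset across segments, and within-person Lin's concordance between estimators approaching that between visits. Discrepancies will be checked against noise simulations, plausible diffusivities and fiber dispersion.

**Reporting.** If disagreement persists, both outcomes will be labeled effective MR radii. Neither will be considered glia-free, since SV eliminates somas while processes can bias both upward, typically SM more. Glial involvement will remain a hypothesis because the relevant relaxation and exchange rates are uncertain. Passing will not itself establish axonal specificity.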